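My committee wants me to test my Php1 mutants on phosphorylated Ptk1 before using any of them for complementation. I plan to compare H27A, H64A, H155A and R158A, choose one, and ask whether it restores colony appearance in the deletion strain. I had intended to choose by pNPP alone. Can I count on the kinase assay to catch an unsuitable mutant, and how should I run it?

Yes. It catches activity that pNPP misses in this very set. All four mutants are inactive on artificial substrates, but H64A dephosphorylates Ptk1 about as completely as wild type in an endpoint reaction in vitro. H27A, H155A and R158A leave it phosphorylated. That disqualifies H64A as a dead control, even though its activity inside cells has not been established.

Use 5 µg each of phosphatase and phosphorylated Ptk1 per 50 µl reaction. The buffer is 100 mM Tris-HCl pH 8.0 with 150 mM NaCl, 5 mM DTT and 1 mM MnCl2, and the incubation is two hours at 37°C. Get wild type working first, and keep to the recipe, since even normal Php1 appears inactive on pNPP at pH 7.0 or without a suitable metal.

Run the mutants with wild-type and no-enzyme lanes, and probe for phosphotyrosine and total Ptk1. Express each phosphotyrosine-to-Ptk1 ratio as a percentage of the no-enzyme ratio. Choose one of H27A, H155A or R158A that stays near 100%, and score its colonies beside those of the wild-type complement.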